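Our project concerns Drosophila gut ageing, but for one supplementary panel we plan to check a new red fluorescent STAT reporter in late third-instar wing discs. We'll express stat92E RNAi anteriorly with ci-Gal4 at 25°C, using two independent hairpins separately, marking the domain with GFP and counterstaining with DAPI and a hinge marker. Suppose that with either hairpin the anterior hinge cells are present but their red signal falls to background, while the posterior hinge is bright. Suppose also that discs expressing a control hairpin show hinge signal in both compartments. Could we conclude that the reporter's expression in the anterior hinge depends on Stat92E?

We have two comparisons here, anterior against posterior within a disc, and knockdown against control hairpin between discs. Let's ask what else could separate them besides Stat92E.

The anterior hinge might naturally express the reporter more weakly, or Gal4, GFP and an engaged RNAi pathway might suppress it. The control discs share all those features and still show anterior signal, so neither explanation holds. An off-target effect could silence the reporter, but two independent hairpins are very unlikely to share one.

The knockdown could also change the tissue we are scoring. JAK/STAT signalling supports hinge growth and identity, so a dark region might simply mean that the hinge had been lost. However, we have DAPI and a hinge marker showing that the cells are present. A somewhat smaller anterior hinge would not explain why its remaining cells have only background fluorescence.

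Then we should consider whether our internal reference has moved. Stressed anterior cells can release Unpaired ligands and raise STAT activity next door, so the posterior hinge might be brighter than normal. That would matter if we were relying on a modest change in the anterior-to-posterior ratio. But the anterior signal falls to background, whereas the same region is positive in control discs, and no posterior increase can produce that. We need the bright posterior only to show that the reporter is present and detectable in that disc, which it does.

Finally, Stat92E could act through an intermediate, but our claim is dependence, which does not require direct binding to the reporter.

So yes, with those results we could conclude that reporter expression in the anterior hinge depends on Stat92E. There is little risk of being misled, and we can make the supplementary panel as planned.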